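Dear student,

For several minutes after peroxidase and peroxide are added, a preparation of tissue matrix can grow dimmer, although the reaction should be making fluorescent crosslinks. Its native glow is fading, possibly through oxidation. People making silk and matrix gels therefore underestimate crosslinking, and subtracting the starting value doesn't rescue them. Whenever the material itself emits alongside the target, a convenient blank may miss its contribution. Keep that in mind as we turn to your project.

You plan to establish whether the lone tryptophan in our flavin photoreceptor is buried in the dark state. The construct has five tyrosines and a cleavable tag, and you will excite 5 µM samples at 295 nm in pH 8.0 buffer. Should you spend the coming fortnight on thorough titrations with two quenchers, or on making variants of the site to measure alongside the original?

Your blank is buffer, so it tells you nothing about light from the rest of the protein, all of which would be booked to one residue. Your tryptophan stands where the crosslinks did, with the remaining protein as the matrix. The likely trouble here is added light, however, so timing the baseline won't help. Such flavoproteins can emit without any tryptophan, probably from tyrosines that ionize near pH 8. Their band at 340-345 nm would suggest partial exposure, and could bias both titrations in either direction.

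Make the variants, beginning with one that has no tryptophan, because 295 nm light excites tyrosinate too. Match its concentration, pH and settings to the original. If it gives essentially nothing, titrate as usual. If it emits, place 7-azatryptophan at the site, excite at 310 nm and read near 380 nm. Check that unlabelled protein is dark there and that the labelled receptor keeps its normal kinetics.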